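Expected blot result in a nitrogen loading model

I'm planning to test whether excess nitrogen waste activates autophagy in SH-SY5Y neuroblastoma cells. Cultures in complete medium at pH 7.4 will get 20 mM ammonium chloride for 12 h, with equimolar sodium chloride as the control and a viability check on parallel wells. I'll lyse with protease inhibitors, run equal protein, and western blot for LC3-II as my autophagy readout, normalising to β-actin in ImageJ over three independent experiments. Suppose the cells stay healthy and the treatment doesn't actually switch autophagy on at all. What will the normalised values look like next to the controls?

Let's follow what the cell experiences. At pH 7.4, roughly 2 to 3% of our ammonium is uncharged ammonia, which crosses membranes and picks up protons inside lysosomes. Within minutes, lysosomal pH rises and degradation slows. Our sodium chloride control matches the osmotic load but has no such effect.

Meanwhile, the cell keeps making autophagosomes at its basal rate. LC3-II on their inner membranes would normally be destroyed in lysosomes, but now it accumulates for 12 hours. Could that be too small to see? We would need almost no basal turnover, which is unlikely in SH-SY5Y cells, and 20 mM ammonium chloride is a standard dose for blocking lysosomal degradation. The cells can remain viable and actin can stay steady throughout.

So we should expect LC3-II/β-actin to be clearly higher than in controls, roughly twofold to severalfold, even with no activation of autophagy. To test induction, we would run both conditions with and without saturating bafilomycin A1 for the last 2 to 4 hours. Little further rise in the ammonium cultures, alongside p62 accumulation, would indicate blocked clearance. Comparing both conditions in a short experiment with bafilomycin present from the start would then show whether ammonium also increases LC3-II formation.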